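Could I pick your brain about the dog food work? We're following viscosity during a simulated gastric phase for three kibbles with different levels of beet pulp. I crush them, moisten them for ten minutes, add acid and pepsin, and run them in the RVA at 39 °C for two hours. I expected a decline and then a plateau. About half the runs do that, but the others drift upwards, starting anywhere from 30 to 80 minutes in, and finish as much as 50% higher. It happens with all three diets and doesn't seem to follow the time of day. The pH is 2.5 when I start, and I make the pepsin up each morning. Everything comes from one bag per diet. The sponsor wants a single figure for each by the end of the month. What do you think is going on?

My best bet is uneven crushing and incomplete hydration. Ten minutes won't wet the cores of coarse, fat-coated fragments, so they can swell and break up later, releasing starch and fibre at unpredictable times. Grind a few hundred grams of each diet to pass a 1 mm sieve, regrinding the oversize so you keep the beet pulp. Mix well, split into portions and soak covered for about 45 minutes at 39 °C.

Next is pH drift. Kibble protein and minerals buffer strongly, so an initial 2.5 can climb above 4, slowing pepsin and changing protein solubility. Titrate a spare portion of each diet over two hours to find its acid demand. Use that to guide the dosing, let the pH settle before adding pepsin, and keep the total liquid constant.

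The other candidates are material collecting around the paddle and evaporation. For clumping or settling, try ten seconds at 960 rpm before measuring at 160 rpm. For drying, cover the can as far as you can without touching the shaft.

To tell them apart, run one diet four to six times with your current method, weighing the can before and after, measuring the final pH and pouring the contents through a sieve. Higher pH in the rising runs implicates buffering, while a dried rim or more than about 2% mass loss suggests evaporation. A rise that vanishes after a brief fast stir points to clumping. Then run coarse and fine fractions separately. If only the coarse one climbs late, it's hydration.

For the sponsor, run five replicates per diet in random order and report mean apparent viscosity over the last ten minutes, with its standard deviation. Don't discard runs just for rising, since the thickening may be real. If the drift persists, digest in capped bottles in a shaking bath, correcting the pH as you go, and take a five-minute RVA reading at two hours.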